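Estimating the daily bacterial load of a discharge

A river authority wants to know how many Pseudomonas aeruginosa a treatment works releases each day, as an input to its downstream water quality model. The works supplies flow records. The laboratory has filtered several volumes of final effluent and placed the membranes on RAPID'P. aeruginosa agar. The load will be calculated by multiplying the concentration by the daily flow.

A load based on a quick count of blue and blue-green colonies would miss most of the P. aeruginosa and largely describe other bacteria. In effluent, most true colonies have a brown tinge. Simply adding the brown ones gives too high a count, however, because about a third of this wider group are other organisms. Many of these grow on a membrane but fail in direct contact with the agar, whereas almost all P. aeruginosa regrow. This allows an inexpensive confirmation.

Incubate the membranes at 41.5 °C for 21 ± 3 hours and select those bearing 10–80 colonies. Count every blue, green or brown colony, including mixed shades, as presumptive. Restreak each directly onto the same agar, at most eight per plate, and repeat the incubation. Retain those that regrow in a target colour, expecting to lose about a quarter. Leaving effluent membranes for a second day is no improvement on this step.

The concentration in CFU per 100 mL is 100 × retained colonies / millilitres filtered. The daily load is that concentration × 10,000 × flow in cubic metres per day. Report it as an estimate, since roughly a tenth of retained colonies may still be other species and some true colonies lack a target colour. Identify any isolates intended for storage by MALDI-TOF.

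These proportions rest on limited evidence and should not be assumed for other media or temperatures. To check them, take every colony from several membranes, whatever its colour, and streak it on both selective and non-selective agar so that failures can also be identified. Tally true and false positives (TP, FP) and negatives (TN, FN). Before and after restreaking, calculate sensitivity as TP/(TP+FN), specificity as TN/(TN+FP), and the false share as FP/(TP+FP). The false share should drop steeply with little loss of sensitivity.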